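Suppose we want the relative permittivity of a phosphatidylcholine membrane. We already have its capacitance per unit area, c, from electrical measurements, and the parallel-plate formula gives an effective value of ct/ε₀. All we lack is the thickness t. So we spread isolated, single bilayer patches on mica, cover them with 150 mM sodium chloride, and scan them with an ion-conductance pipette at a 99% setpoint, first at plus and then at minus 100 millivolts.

Any percentage error in thickness passes straight into our permittivity, so ask what the pipette actually follows. It hovers above the surface, highest near zero charge and lower over either positive or negative charge. Flipping the voltage roughly mirrors that response. Our lipid is nearly neutral and mica is strongly negative, so even the mean of both scans puts the mica too low. We could overestimate permittivity by something approaching a factor of two.

With no stacked bilayers to provide a step between identically charged surfaces, our most direct remedy is atomic force microscopy at about 100 piconewtons.

Otherwise, we model the gap. Take the height at minus 100 less the height at plus 100, in nanometres, and multiply by 5.8. That gives lipid charge minus mica charge in mC/m². Simulate standoff d for your pipette with the Poisson–Nernst–Planck equations, and find mica's charge by matching bare-mica approach curves at both biases. Then, at either bias, t = h − d(lipid) + d(mica). This correction has had little testing, so treat it as an estimate until independently checked.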